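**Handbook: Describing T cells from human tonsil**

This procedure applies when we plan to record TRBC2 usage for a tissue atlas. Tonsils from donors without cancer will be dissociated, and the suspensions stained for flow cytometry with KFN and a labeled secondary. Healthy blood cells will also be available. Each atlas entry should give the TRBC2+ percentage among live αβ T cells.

1. Compare clones on several healthy blood donors, because results differ between labs. Used indirectly, JX1.1 scores the most TRBC2+ cells, SAM.2 fewer and KFN fewer still.
2. Include anti-TRBC1 in each tube, so missed cells appear as double negatives. Nearly all αβ cells should fall into two distinct single-positive clusters.
3. Repeat this check on tonsil, where the ranking is not established.
4. Keep double negatives in the denominator, because normalizing them away leaves bias.
5. Enter percentages from the dual stain that passes and separates best.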